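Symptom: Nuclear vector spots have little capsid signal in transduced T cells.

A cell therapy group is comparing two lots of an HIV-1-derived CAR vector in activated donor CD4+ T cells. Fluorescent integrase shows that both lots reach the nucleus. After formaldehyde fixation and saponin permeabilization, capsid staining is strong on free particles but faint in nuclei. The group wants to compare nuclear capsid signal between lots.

Likely cause: Host CPSF6 is shielding the capsid. Switching to a polyclonal antibody will not solve this, and bright free particles cannot validate nuclear staining.

Remedy: Combine two treatments. Although each works alone in HeLa derivatives, efficient staining in primary CD4+ T cells and SupT1 takes the pair.

1. Displace CPSF6 from live cells with 15 µM PF74 for 2 hours at 37°C. Run a DMSO sample alongside.
2. Keep the drug present during attachment to coated glass, fix for 15 minutes in 4% formaldehyde, and rinse.
3. Give 10 minutes in ice-cold methanol. Do not count on saponin as a substitute.
4. Rinse, block and stain. Select spots by their integrase signal.

Verification: Test the treatments singly, together and omitted, and confirm that the marker survives methanol. Repeat for any other target, including macrophages, because few cell types have been characterized.

Cautions: Some labs see nuclear spots vanish with PF74, so compare counts with DMSO and adopt the briefest exposure that works. Reserve drug-free samples for position, capsid integrity and DNA accessibility, since PF74 can drive complexes from speckles, breach capsids and expose vector DNA.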